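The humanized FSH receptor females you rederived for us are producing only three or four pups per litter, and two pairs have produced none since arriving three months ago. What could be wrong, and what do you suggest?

My leading suspicion is that the humanized receptor is getting too little FSH signal, so fewer follicles mature. Three or four pups is low against the usual six to eight for C57BL/6, although a few first litters can mislead. The allele may be underexpressed, or mouse FSH may activate the human receptor less effectively. The other main candidates are the males, maternal age and conditions since the move.

Start by giving the two unproductive females proven wild-type males, and their current partners young wild-type females. Check plugs each morning and follow vaginal cytology for two weeks. Weigh plugged females, since a gain of about 2 g or more by day ten suggests pregnancy and helps expose lost or eaten litters. If wild-type females of the same background also breed poorly in that room, address nighttime light, vibration, diet and nesting material.

If the problem follows the humanized females, compare about six with age-matched controls for serum FSH at diestrus, oocyte counts after natural mating, ovarian histology and receptor expression. Raised FSH with fewer antral follicles and corpora lutea suggests ovarian resistance. Low expression points to the construct, such as a retained selection cassette that needs removing. With normal expression, compare mouse and human FSH across a full concentration range on granulosa cells, measuring cAMP. Normal ovulation would instead direct you to fertilization or embryo loss.

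A good response to standard superovulation would not clear the receptor, because 5 IU of PMSG is a strong stimulus from another species and can override reduced sensitivity to the mouse's own FSH.

To protect the colony now, breed heterozygous females aged eight to twelve weeks to proven homozygous males, which gives half homozygous pups. If you have only homozygotes, the test crosses will supply those females. Freeze sperm, and keep IVF with transfer into wild-type recipients as the fallback. Please send us the birth dates, genotypes and litter records so we can compare them with the rederivation records.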